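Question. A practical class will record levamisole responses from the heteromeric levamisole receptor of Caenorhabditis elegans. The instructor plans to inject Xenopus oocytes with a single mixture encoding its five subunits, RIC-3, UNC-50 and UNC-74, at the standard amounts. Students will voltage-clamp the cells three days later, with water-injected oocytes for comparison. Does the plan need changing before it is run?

Model answer. Three supporting factors are being supplied together without individual trials. An untried blend of that sort can do worse than its best ingredient, because factors sharing a pathway need not cooperate. With a silent homomeric receptor, pooling helpers can conceal a rescue, possibly because an incomplete, overexpressed set disturbs assembly. Candidates are then added to RIC-3 individually, and combinations must improve on the best one.

That danger arises when the behaviour of the blend is unknown. RIC-3, UNC-50 and UNC-74 are the established set for this very receptor, and robust expression relies on having all three. Splitting them would only weaken the students' currents. The instructor should keep the set intact and inject the eight cRNAs together.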